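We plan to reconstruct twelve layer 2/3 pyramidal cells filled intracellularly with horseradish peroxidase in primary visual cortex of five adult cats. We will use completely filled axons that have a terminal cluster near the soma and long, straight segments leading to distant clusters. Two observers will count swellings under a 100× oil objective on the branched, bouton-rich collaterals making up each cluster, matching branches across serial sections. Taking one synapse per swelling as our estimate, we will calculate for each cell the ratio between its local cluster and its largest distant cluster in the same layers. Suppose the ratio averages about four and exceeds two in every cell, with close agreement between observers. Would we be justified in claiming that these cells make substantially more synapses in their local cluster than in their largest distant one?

A swelling is an imperfect stand-in for a synapse, since some make none, some make two, and some synapses occur without an obvious swelling. Agreement between your observers cannot settle that, because both could faithfully count the same misleading structures. But your claim rests on a ratio within each cell, so any conversion error shared by the two clusters cancels.

How different would the clusters have to be to mislead you? Distant swellings would need to carry about four times as many synapses as local ones to erase the average difference, and more than twice as many to erase even your weakest case. Boutons of cortical pyramidal cells usually make one synapse, and you are comparing the same kind of collateral, from the same axon, in the same layers. There is little room for a difference of that size. The long, straight segments, where a thickening might be harder to interpret, do not enter your counts.

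Fading label would be more dangerous, because it would selectively remove distant boutons and inflate the ratio. However, you are using completely filled axons, with distant branches labelled well enough to show their boutons. Matching across serial sections limits both lost branches and double counting, and you would have to miss about three quarters of a typical distant cluster to create this result from equality. If anything, crowding near the darkly filled soma could hide local swellings and reduce the ratio. Tissue shrinkage changes lengths and densities, but leaves total counts alone.

Twelve cells from five cats are not twelve independent animals, yet a ratio above two in every cell means that no unusual cat or neuron is carrying the result. Your wording also stays within the evidence, since it concerns these cells and their largest distant cluster, rather than all distant clusters combined.

So yes, you would be justified, and I would proceed as planned. The factor of four is an estimate from swellings, but I would be very confident of a substantial local excess.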